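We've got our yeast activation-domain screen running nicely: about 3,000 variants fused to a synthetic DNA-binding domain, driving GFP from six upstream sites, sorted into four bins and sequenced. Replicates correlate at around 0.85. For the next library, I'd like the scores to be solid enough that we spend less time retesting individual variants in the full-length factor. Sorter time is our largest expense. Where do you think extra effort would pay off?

I'd put the effort into testing variants in the full-length factor as a pool. At 0.85, your screen is reasonably reproducible, and more sorting won't fix differences between a synthetic fusion and the native protein.

Take 100 to 200 variants spanning the score range, including those you've already retested, and assay them full length on a native target promoter. Barcoded reporter RNA normalised to DNA avoids sorting altogether. This shows which scores you can trust without retesting.

In the main library, add a fluorescent tag to separate abundance from activity, and include three to five barcodes per variant, plus wild-type and dead controls. If strong variants pile up in the top bin, lower expression or use two or three sites. Buy more sorter time only for variants below roughly 100 cells each.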